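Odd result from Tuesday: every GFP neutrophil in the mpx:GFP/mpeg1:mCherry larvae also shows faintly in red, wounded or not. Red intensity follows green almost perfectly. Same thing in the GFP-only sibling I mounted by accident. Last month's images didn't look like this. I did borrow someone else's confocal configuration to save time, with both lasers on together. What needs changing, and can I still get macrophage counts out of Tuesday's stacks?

This is GFP bleeding into your red channel, and the GFP-only sibling confirms it. With both lasers on, the red detector collects the long tail of GFP emission. Tuesday's counts are very likely recoverable, provided the channels aren't saturated.

For future imaging, reload the settings from one of last month's files, or set up sequential scanning with 488 nm and 561 nm on separate tracks. Collect roughly 500 to 540 nm for GFP and 590 to 650 nm for mCherry, switching by line so that cells don't move between colours. A GFP-only larva should then show no red neutrophils.

To rescue Tuesday's stacks in Fiji, work on copies of the raw files:

1. Subtract the background from each channel, including in the GFP-only stack.
2. In that sibling, measure red and green intensity in 10 to 20 unsaturated neutrophils. The median ratio of red to green is your bleed-through fraction, valid for stacks taken with the same laser powers and gains. If you didn't save that stack, use clear, isolated neutrophils in the others.
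3. Convert to 32-bit, multiply the green stack by that fraction and subtract it from the red using Image Calculator. Do this before projecting, since cells at different depths can overlap.
4. Check that the sibling's neutrophils now match the red background. Dark holes mean you've subtracted too much, and remaining ghosts mean too little.
5. Count macrophages in the corrected red channel using one threshold throughout, and check a few larvae by eye. Leave out red cells that are also evenly filled with green, since mpeg1:mCherry (gl23) can label some neutrophils, which stay red even after correct subtraction.

Where green is saturated, subtraction will leave false red cells. In those stacks, count cells that are red but not green, stepping through the slices at the wound so you don't lose macrophages touching neutrophils. For a small dataset, that may be quicker anyway.

I'd be comfortable using the counts, but would repeat the imaging before claiming anything about double-positive cells or engulfment, or comparing intensities with last month's.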